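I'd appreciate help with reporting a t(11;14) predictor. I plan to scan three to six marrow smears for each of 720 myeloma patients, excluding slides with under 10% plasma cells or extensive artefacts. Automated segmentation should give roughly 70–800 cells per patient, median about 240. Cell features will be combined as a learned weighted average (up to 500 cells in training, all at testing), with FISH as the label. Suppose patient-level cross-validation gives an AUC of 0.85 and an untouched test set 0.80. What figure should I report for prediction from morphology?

Before attributing the performance to morphology, I want to know whether cell yield could supply it. Counts vary about elevenfold, and t(11;14) cells might segment more or less readily than others. However, a weighted average with normalised weights does not grow with the number of cells: duplicating every cell leaves it unchanged. Count could enter only indirectly, such as through a better chance of catching a rare, heavily weighted cell. For yield alone to give an AUC of 0.80, the groups would need to differ by roughly 1.2 standard deviations, and the model would have to recover that difference almost perfectly. That seems unlikely when yield also depends on slide number, infiltration and smear quality.

Next I compare the 500-cell training cap with using all cells at testing. The median patient has 240, so most never reach the cap, and the largest samples exceed it by only 1.6-fold. That should slightly steady the average without changing its scale. At the low end, 70 cells give a standard error of about 0.12 of the cell-to-cell standard deviation, against 0.06 at the median. Uneven weights increase both, but even a feature present in a tenth of cells would appear about seven times.

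Finally, I consider the drop from 0.85 to 0.80. If the test set holds about a fifth of the patients, with roughly 30 positives, its 95% interval is around ±0.10. A gap of 0.05 fits sampling noise, perhaps with some optimism from tuning during cross-validation.

I would report the test AUC of 0.80 as the figure for prediction from morphology, with its patient-level confidence interval and the numbers of positive and negative patients. I would give 0.85 as the development result, and state that this is internal validation on smears with at least 10% plasma cells and no extensive artefacts.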